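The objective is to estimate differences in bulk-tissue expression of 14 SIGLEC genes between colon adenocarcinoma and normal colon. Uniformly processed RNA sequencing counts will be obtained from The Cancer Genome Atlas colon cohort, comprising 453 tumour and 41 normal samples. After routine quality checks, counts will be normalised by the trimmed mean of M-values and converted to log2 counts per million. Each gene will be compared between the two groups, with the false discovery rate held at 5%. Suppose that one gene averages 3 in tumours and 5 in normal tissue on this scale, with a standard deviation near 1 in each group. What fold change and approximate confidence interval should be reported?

The difference between tumour and normal tissue is 3 − 5 = −2 on the log2 scale. Its standard error is √(1/453 + 1/41), or about 0.163, dominated by the smaller normal group. With a t multiplier near 2, the 95% interval is approximately −2.33 to −1.67.

The samples largely come from different people, so individual variation might seem able to create this difference. However, that variation is already included in the standard deviation of 1, and the observed gap is about twelve standard errors. A systematic imbalance in age, sex or colon site would have to produce a fourfold shift to explain it, which is implausible. Some normal samples are matched to tumours, but accounting for that pairing should change the interval only slightly.

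Handling and processing also deserve a look. Time before freezing, RNA degradation and library preparation can affect transcript recovery, and uniform computation does not erase those effects. After routine quality checks, however, they are unlikely to approach two log2 units. Trimmed-mean normalisation limits distortion from highly abundant transcripts, and at roughly 8 and 32 counts per million, the small offset added before taking logarithms is negligible.

Finally, homogenising tissue mixes its cell types. SIGLEC genes are expressed mainly by immune cells, so a lower value could reflect fewer expressing cells, less expression per cell, or both. This matters for the mechanism, but the stated objective is bulk-tissue expression, which properly includes both.

The result to report is a log2 fold change of −2.0, with a 95% confidence interval of about −2.3 to −1.7. This is a tumour-to-normal ratio of geometric means of 0.25 (about 0.20 to 0.31), or fourfold lower expression in tumours (about 3.2-fold to 5.0-fold). The interval is unadjusted for multiple comparisons, and the difference would comfortably pass the 5% false discovery threshold across 14 genes.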